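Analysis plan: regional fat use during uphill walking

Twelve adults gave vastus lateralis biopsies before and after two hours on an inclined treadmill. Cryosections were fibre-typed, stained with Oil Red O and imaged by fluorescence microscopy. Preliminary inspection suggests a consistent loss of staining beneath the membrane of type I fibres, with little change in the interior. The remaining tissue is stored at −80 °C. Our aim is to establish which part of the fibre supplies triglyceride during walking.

The apparent peripheral loss rests entirely on Oil Red O, which can produce this pattern even when the centre is also depleted. Its background may conceal droplets, and it may stain membrane lipids. Agreement among participants cannot exclude an error common to all sections.

The primary analysis will therefore use new sections. After fixation and labelling for fibre type and laminin, these will receive BODIPY 493/503 for 20 minutes in darkness. Paired biopsies will share a slide and be imaged within a day at 488 nm excitation, with the emission window reported.

We will measure at least 13 fibres per type per biopsy, using uniform thresholds. Content (100 × stained area / region area), droplet density and droplet size will be determined centrally and in peripheral bands of 2 and 5 µm. We will test the region-by-time interaction and compare changes with variation between serial sections.

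Preferential peripheral use will be claimed only if BODIPY supports it. Because evidence favouring BODIPY is limited, electron microscopy would provide a further check.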